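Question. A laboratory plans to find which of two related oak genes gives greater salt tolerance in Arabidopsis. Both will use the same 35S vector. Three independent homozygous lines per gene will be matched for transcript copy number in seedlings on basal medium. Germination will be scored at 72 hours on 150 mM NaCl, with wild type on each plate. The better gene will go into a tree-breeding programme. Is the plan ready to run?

Model answer. An unlucky insertion site could masquerade as a gene effect, but three independent lines per gene guard against that.

The weakness is that the groups are equalised before being moved to different conditions. Stress can change promoter activity and the lifetime of individual RNAs, so two transcripts that start level need not stay level, even when they share a promoter.

Here salt might deplete one oak transcript and spare the other. The depleted gene would be underrated, and the breeders could discard the better protein. If both were depleted, both might seem worthless. Sharp losses of 35S-driven transcript do occur under salt, probably through host microRNAs in the known instance, but cleavage is unproven and neither oak gene's behaviour can be predicted.

The plan is not ready until the lines are matched under stress. Grow every candidate line and wild type on basal medium and on 150 mM NaCl, and harvest at least three independent pools per condition at 48–72 hours. Since salt delays development, consider also sampling same-stage seedlings after 24 hours of salt or mock treatment. Normalise to references unaffected by salt, and calculate the fraction of transcript each line retains. Choose lines with high, comparable copy numbers on salt, and report retention beside germination. If one gene's transcript falls in all its lines, record a poor result for that gene as inconclusive.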